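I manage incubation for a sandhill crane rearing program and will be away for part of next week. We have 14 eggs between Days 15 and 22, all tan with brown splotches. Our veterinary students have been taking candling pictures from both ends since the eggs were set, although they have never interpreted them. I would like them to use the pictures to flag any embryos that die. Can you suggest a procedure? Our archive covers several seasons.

Students are normally taught to look for vessels or a blood ring, but splotched shells can obscure both in photographs, so healthy cranes could be flagged as dead. Teach them to read the rim of the air cell, which turns hazy as the contents deteriorate after death.

Before leaving, choose archive pictures of known status for each age, and confirm that eggs which hatched had crisp rims by Day 15. Students should then call a crisp, smooth rim in the blunt-end view alive, flag a hazy rim or vague cavity, and retake poor pictures. Absent vessels should never trigger a flag. When unsure, they should check the pointed end, where a well-defined, uniformly dark shadow is reassuring. A flagged egg that never showed a growing shadow may be infertile.

Quiz them blind on unused archive pictures, tallying living and dead eggs separately. The approach comes from one ibis population, so expect errors and disagreement. Keep flagged eggs incubating until you can check for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.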